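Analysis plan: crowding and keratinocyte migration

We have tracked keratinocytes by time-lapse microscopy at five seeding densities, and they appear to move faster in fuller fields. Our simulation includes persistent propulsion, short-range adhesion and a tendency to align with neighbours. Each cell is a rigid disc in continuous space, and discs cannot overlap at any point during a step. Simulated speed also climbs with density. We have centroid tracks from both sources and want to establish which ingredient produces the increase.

A simulated speed-up needs special scrutiny when cells are sets of lattice pixels, as in a Cellular Potts model. Propulsion can break such cells into pieces that slip through their neighbours, so the trend must be rechecked with connectivity enforced. Our rigid, non-overlapping discs can neither split nor cross one another. That artefact cannot occur, and we will proceed directly to comparison and mechanism testing.

1. We will calibrate propulsion and directional noise against isolated keratinocytes, then hold both fixed across densities.
2. We will run replicate simulations at the density counted in each microscope field, since attachment and growth make seeding density unreliable. The equilibration period will be discarded.
3. We will calculate speed as displacement divided by elapsed time, using equivalent intervals for simulated and recorded tracks.
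4. We will compute C(τ) = ⟨e(t)·e(t+τ)⟩, where e is the unit direction of movement. Leaving out lag zero, we will fit φ·exp(−τ/τp), with amplitude φ and persistence time τp, and inspect each fit.
5. We will compare the density dependence of both speed and τp with experiment, because several mechanisms could give the same speed curve. Clustering and neighbour alignment will also be compared, with little weight on local streams, which many models produce.
6. We will remove alignment and adhesion one at a time and repeat the density series. An ingredient whose removal abolishes the increase will be reported as necessary within this model.

If the model matches these measurements, we will conclude that its interactions are sufficient to generate the behaviour. Whether keratinocytes also respond to secreted factors will remain a question for experiments.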